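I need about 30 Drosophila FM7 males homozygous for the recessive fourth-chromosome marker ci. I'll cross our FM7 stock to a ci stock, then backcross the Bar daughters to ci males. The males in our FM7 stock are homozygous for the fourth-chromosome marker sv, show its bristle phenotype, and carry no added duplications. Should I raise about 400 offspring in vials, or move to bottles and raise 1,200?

Most people would start from Mendelian ratios, and that is right here. Those ratios fail when an X balancer is a hidden X;4 translocation, as in FM7-A, Tb¹, whose males need an unmarked fourth carrying the X tip. Your balancer males already live with two marked fourths and no duplication, so they don't depend on such a chromosome. Half the offspring will be male, half of those Bar, and half of those homozygous for ci. One eighth of 400 is about 50, which leaves a reasonable margin. Use the vials.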